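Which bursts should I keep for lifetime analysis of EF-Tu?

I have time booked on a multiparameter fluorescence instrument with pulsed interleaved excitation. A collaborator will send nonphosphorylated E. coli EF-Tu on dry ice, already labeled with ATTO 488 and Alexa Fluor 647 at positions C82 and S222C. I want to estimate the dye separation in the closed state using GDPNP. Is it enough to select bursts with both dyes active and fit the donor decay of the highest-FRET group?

That selection is not enough, because it tells you only that both dyes work. Your protein will arrive frozen, and thawing this construct can yield an additional population with efficiencies around 0.9 to 1, even if it was flash-frozen in glycerol. The effect is unpredictable and has yet to be confirmed beyond anecdote. Any such molecules passing your filter would land in the very group that you intend to fit, and could make the closed-state distance look too short.

Arrange to label protein on site and measure it without freezing. Start with GDP, where the open state should dominate reproducibly and nothing distinct should appear above about 0.9. You cannot make that judgment as easily with GDPNP, which increases real closing.

For each shipped tube you hope to use, record a GDP histogram with the same incubation, corrections and burst selection. If it agrees with the never-frozen reference, proceed to GDPNP and the lifetime fit. If it has more high-FRET bursts, set the tube aside and get your distance from the fresh preparation.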